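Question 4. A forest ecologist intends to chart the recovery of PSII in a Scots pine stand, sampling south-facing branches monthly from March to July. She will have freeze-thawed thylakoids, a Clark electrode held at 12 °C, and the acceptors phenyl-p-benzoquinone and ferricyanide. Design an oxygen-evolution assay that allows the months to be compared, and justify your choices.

Model answer. The quantity observed is accumulation, whereas the quantity wanted is synthesis. The two diverge when something in the sample destroys the product, and if that loss varies along a time series, it adds a trend of its own.

Here the product is oxygen, and pine thylakoids are known to take it up when lit, even with artificial acceptors present. Uptake is stronger in early spring than in summer. An assay in air would therefore depress March more than July, and the fading of uptake would be counted as repair of PSII. Subtracting the dark rate earns no credit, as the uptake depends on light.

The assay should deprive this reaction of its substrate. Add 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide to the buffer, close the chamber, and pass nitrogen through a needle until no oxygen registers. Introduce the thylakoids in the dark, and purge for a further 8–10 seconds or so to remove the oxygen they carry in. Once the signal is back at zero, stop the gas, seal without bubbles and illuminate for 60 seconds. For every month, report the early linear rate and the 60-second yield, both as net values.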